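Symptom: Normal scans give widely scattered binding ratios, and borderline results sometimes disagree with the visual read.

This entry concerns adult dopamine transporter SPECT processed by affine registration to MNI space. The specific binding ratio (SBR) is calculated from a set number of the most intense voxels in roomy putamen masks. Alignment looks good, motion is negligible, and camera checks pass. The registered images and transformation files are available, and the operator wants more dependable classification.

**Likely cause:** The voxel count ignores head size. An affine transform enlarges all structures by one factor, whereas natural striatal volume follows only about the 0.4 power of intracranial volume. Small heads consequently acquire oversized striata, of which a set count measures only the most intense part. Their SBR reads high, and that of large heads reads low. Moving the cutoff merely trades one error for the other.

**Diagnosis:** Obtain DET = |det(A[:3,:3])| for every scan. A must run from native to template millimeters, so strip out voxel-size factors and invert it if necessary. Typical values lie near 1.4 and span about 0.9 to 2.0. If bigger heads have bigger values, the direction is wrong. Now regress SBR on DET in normal scans. An upward slope supports this cause, and it can amount to 10% or more per 0.2 of DET. Partial-volume loss would produce a downward slope.

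**Remedy:**

1. Replace the set count on each side with **N = round((10,000 mm³ / voxel volume) × DET^0.6)**. This is the essential change. With 2 mm voxels, a DET of 1.1 calls for 1,324 voxels, and a DET of 1.8 calls for 1,779.
2. Ensure that both masks hold well over the highest N.
3. Divide the mean of the N hottest voxels by reference uptake and subtract one. Use the lower side for classification.
4. Rebuild the normal limits. Normal SBR drops roughly 10%, so old limits would overcall disease.

**Verification:** Repeat the regression. Look for a reduced but surviving correlation, a tighter normal range, and clearer separation from reduced scans. Do this locally, because evidence across cameras and reference regions is limited.

**Limits:** The exponent reflects whole-striatum MRI in older adults and may undercorrect the putamen. Do not transfer the formula directly to nonlinear warps, native-space measurements, or tightly drawn masks.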